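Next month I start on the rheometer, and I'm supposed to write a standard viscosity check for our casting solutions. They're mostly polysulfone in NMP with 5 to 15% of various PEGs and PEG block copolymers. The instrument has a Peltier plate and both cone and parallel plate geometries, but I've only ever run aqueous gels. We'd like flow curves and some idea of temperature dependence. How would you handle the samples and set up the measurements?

I'd use a 40 mm, 2° cone at 25 °C and concentrate on keeping moisture out. Unlike aqueous gels, these samples barely evaporate, but they absorb water and form a skin that inflates the viscosity. Use a solvent trap containing dry NMP, or a gentle dry nitrogen purge.

Let solutions degas overnight in sealed vials, and note any haze, since PEG-rich blends can separate. Load with a spatula or positive displacement pipette, trim, cover immediately and equilibrate for three minutes. Sweep from 0.1 to 100 s⁻¹ and back at five points per decade, discarding points with low torque or edge instability. For the routine check, report the mean of three fresh loadings at 10 s⁻¹, provided that lies on the plateau. Aim for agreement within 5%.

For temperature dependence, measure at 20, 30, 40 and 50 °C with thermal gap compensation, then plot log viscosity against reciprocal absolute temperature. Finish by repeating the first point, as a rise suggests water uptake. Parallel plates at 0.5 mm are better for wide temperature ramps or samples containing particles.

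Don't assume warming keeps a blend mixed, since Pluronic F127 with the related polyphenylsulfone in NMP separates on heating. Yours may differ, so take a sealed vial of each formulation through your temperature range first, and fit only the temperatures where it stays clear.

Check the instrument with a viscosity standard first, and wear butyl gloves, because NMP is a reproductive toxicant that penetrates thin nitrile. When cleaning, wipe off the dope and use NMP before any water or alcohol, which would precipitate polymer onto the cone.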